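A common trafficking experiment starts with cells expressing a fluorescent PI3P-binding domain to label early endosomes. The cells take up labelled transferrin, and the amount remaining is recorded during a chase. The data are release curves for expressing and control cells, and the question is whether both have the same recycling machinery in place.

Release sums two flows: direct exit from early endosomes and exit through the pericentriolar Rab11a compartment. Supplying that compartment requires PI3P. Probes occupy PI3P, so they can mimic Vps34 inhibition and disperse it, even in dimmer cells. Direct exit apparently compensates, leaving the sum unchanged.

Equal curves therefore cannot establish equal routes, and location must be measured. Load transferrin for 45 minutes, stain Rab11a and γ-tubulin, and collect confocal stacks. Compare juxtanuclear Rab11a divided by total Rab11a, and transferrin overlap with Rab11a, against untransfected cells and a non-binding probe.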